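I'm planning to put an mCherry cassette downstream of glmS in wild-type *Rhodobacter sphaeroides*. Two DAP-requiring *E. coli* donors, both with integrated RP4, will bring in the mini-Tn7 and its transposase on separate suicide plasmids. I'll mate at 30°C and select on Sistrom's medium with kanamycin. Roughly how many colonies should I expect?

Your estimate depends on how well a standard delivery method carries over to this particular host. Having every required part doesn't guarantee a usable rate, and when success is already rare, a drop in efficiency can leave nothing to pick.

Here the method is triparental Tn7 mating, and in wild-type *R. sphaeroides* it can give no colonies at all. The evidence is limited, but you could easily spend weeks rebuilding a sound cassette.

Add a fourth strain carrying an RP4 helper such as pEVS104, ideally also DAP-requiring. This recovers integrants even though your donors already encode transfer, and nobody knows why. With washed cultures at OD600 3, start with 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. Run several matings, plate everything without DAP, and expect few colonies.

For substantially more, first give the recipient a replicating pBBR1 plasmid that constitutively expresses tnsABCD, then mate in the transposon. Afterwards, grow the integrants without selection and patch about twenty to find one that has lost the plasmid.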